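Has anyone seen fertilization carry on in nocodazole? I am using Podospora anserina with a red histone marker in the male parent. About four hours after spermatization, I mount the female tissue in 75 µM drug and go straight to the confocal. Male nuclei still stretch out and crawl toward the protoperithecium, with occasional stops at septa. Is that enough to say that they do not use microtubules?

**Best answer:** Not yet, since you probably still have microtubules. To strip them from Podospora on mounting, expect to need about 350 µM. Even half that can leave bundles, so exceeding the usual yeast dose of 50 µM is no guarantee. This is not well established, and other groups have had mixed outcomes, so verify it on your slides.

Get a female expressing tubulin-GFP and test approximately twofold increments between 30 and 350 µM. Judge the trichogynes themselves, whose bundles are thicker than those in vegetative hyphae, and use the lowest concentration that clears them by the time you normally start imaging. A 33 mM stock makes this practical, because the top dose takes only 10.5 µL per mL. Mix it fresh, watch for crystals, and give controls the same DMSO, about 1.1%.

Then repeat your cross and record both colors. Score the fraction of nuclei migrating, their leading-edge speed and their maximum length across entire movies, as pauses at septa are normal. If they arrest, look for recovery after washout, because a high dose might also be toxic.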